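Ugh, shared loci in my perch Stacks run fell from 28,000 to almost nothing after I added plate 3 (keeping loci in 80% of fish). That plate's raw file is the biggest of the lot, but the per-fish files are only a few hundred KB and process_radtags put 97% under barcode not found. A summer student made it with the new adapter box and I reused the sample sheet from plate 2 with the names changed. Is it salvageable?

Very likely, yes. The new adapters probably carry different barcodes from those on plate 2's sheet.

1. Count the commonest first 10 to 15 bases in a million raw reads. You should see about one barcode per fish, followed by the cut site remnant.
2. Compare these with the new box's list, and rebuild the sheet from the student's plate layout. If the old barcodes do match, check your inline/index option and look for extra leading bases.
3. Rerun process_radtags with -r, then Stacks. Check plate orientation using blanks or repeated fish.

Discard the current plate 3 per-fish files, which may be misassigned. Those nearly empty fish made 80% unreachable, so excluding them restores your loci meanwhile. If the list is missing, ask the adapter supplier, because reads alone won't link barcodes to wells.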